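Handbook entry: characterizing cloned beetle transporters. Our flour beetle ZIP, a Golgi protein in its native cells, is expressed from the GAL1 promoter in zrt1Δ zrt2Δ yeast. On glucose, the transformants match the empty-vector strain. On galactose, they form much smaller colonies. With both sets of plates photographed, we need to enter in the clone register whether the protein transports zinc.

1. Enter "unresolved" for now. Expression toxicity and a drained Golgi are tempting explanations, but zinc released into the cytosol can apparently slow even this uptake-deficient host.
2. Spot both strains on galactose with and without 20 µM TPEN, reducing the dose if the vector strain struggles. This is the key test, because TPEN chelates zinc inside cells. EDTA mainly acts outside.
3. Score rescue only if the ZIP strain itself improves, since inhibiting the control also narrows the gap. Removing zinc should relieve neither protein burden nor zinc shortage.
4. If plates allow, try 3 mM ZnCl₂. Worsening is only supporting evidence, as unrelated stresses can add up. Improvement suggests organelle depletion.
5. Compare ZRT1 promoter-luciferase and alkaline phosphatase with the vector in induced cultures. Both should fall, indicating more cytosolic and less secretory zinc, respectively.
6. Register rescue as "consistent with zinc transport into the cytosol." If neither treatment has an effect, keep "unresolved." The pattern rests on one transporter and TPEN binds other metals, so check with zinc add-back and a transport-dead mutant.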